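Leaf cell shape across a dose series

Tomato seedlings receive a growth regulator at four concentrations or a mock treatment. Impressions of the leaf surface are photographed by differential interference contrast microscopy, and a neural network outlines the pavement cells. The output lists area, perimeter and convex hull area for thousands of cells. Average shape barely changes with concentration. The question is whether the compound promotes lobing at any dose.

A cell contributes a valid measurement only if the program succeeds in outlining it. Let q be the fraction of eligible cells outlined correctly, D their mean circularity, and M the mean circularity of the rest. The true mean is

T = qD + (1 − q)M.

Ignoring fragments, the program reports D, so its error is

D − T = (1 − q)(D − M).

Circularity, 4π × area / perimeter², generally falls with lobing. If intricate cells fail more often, M is below D and the error is positive. A dose that creates more such cells also lowers q, so the error can grow as T falls, flattening the response. A dose that simplifies cells escapes this masking. Cell number appears nowhere in the error, and because q and M can vary with dose, no constant correction removes it.

The output reveals neither q nor M, which dictates the procedure.

1. Estimate q at each dose by superimposing outlines on photographs and counting missed or split cells.
2. Reach the cells behind M by sampling without the network. Blind to dose, trace every complete, in-focus cell touching each field's diagonal. Aim for 60 to 100 cells from 7 to 20 plants per treatment, in each of two or three replicates.
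3. Compute area, circularity and solidity (area / convex hull area), and compare the methods' large-area and low-circularity tails.
4. Since a line preferentially hits large cells, also contrast detected and missed cells within the tracings. Cells measured twice reveal any outlining differences.
5. Estimate each dose's difference from mock both ways, using plants as replicates. Prefer the tracings if detection depends on shape or the estimates diverge. Conclude that lobing is unaffected only if their confidence intervals exclude a meaningful effect.

The algebra is general, but the error's size for impressions and this network is unknown. If q is near one and the methods agree across shapes, the automated curve suffices. Otherwise, it describes detected cells only.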